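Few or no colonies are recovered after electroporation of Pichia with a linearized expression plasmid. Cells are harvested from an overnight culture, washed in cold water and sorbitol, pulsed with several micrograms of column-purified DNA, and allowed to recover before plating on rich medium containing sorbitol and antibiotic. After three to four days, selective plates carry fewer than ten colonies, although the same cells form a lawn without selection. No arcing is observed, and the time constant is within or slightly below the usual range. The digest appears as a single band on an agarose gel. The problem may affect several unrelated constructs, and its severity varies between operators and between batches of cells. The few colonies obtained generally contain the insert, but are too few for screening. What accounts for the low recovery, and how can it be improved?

The likeliest cause is poorly competent cells. Overnight cultures vary in growth phase, which fits the differences between batches and operators. Harvest at an OD600 of about 1 to 1.5, then incubate for 30 minutes at room temperature in 100 mM lithium acetate, 10 mM DTT, 0.6 M sorbitol and 10 mM Tris, pH 7.5. This pretreatment often improves recovery tenfold or more. Wash three times in ice-cold 1 M sorbitol, resuspend to about 10 billion cells per mL, and use immediately.

Recovery and selection are the next suspects. Pulse 80 µL at 1.5 kV in a 2 mm cuvette and immediately add 1 mL cold sorbitol. Allow an hour at 30 °C, then another one to two hours with added YPD. For Zeocin, use 100 µg/mL, since higher doses eliminate many single-copy integrants.

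Residual salt may contribute when the time constant is low. If cells pulsed without DNA give a longer time constant, desalt the DNA and elute in water.

To distinguish these causes, transform treated and untreated cells with a previously successful linearized plasmid, plating each after one and three hours. If only that control works, remake the DNA and check that the cut lies within the homology region. If yields remain modest, pool several pulses and plate everything.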